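Larval movement assays are meant to find how much drug will paralyse a heartworm. Larvae raised in culture can stop moving at a small fraction of the dose needed for larvae taken from animals, probably because they grow up frail. Potency, in other words, belongs partly to the conditions in which it is measured.

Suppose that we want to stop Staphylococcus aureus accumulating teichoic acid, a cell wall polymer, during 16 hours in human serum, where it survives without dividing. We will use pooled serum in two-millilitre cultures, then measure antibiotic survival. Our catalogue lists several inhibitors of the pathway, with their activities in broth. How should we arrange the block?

Those listings come from one environment and would be applied in another, a move that often overstates vulnerability. Broth bacteria correspond to the cultured worms, and serum bacteria to the hardier ones. A weak block could leave survival unchanged and wrongly clear the polymer of involvement.

The worms suggest raising the dose, but here the choice of drug matters, for reasons nobody knows. Targocil, which inhibits export, leaves the D-alanylated polymer above broth levels even at 128 µg/ml. Two inhibitors of the first enzyme, TarO, prevent the rise.

Use both, in separate cultures throughout the incubation: tarocin A1 at 64 µg/ml and tunicamycin at 128 µg/ml. Confirm that viable counts hold steady. Then extract the polymer from equal cell numbers, measure it and its D-alanine, and interpret survival only if both match broth-grown controls.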